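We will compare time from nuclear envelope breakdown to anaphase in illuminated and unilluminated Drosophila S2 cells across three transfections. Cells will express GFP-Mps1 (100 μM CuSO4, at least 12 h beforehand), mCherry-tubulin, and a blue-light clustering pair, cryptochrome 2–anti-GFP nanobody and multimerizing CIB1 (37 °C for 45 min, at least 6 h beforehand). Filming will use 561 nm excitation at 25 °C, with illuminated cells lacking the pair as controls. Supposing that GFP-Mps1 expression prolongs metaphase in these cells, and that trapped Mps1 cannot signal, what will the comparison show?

Blue light makes cryptochrome 2 self-associate and bind multimeric CIB1, forming large clusters. The nanobody draws GFP-Mps1 into these, which on our assumption silences it. Cryptochrome 2 is essentially unresponsive to 561 nm light, so we can follow spindles without triggering trapping in the unilluminated group. Clusters disperse over minutes in darkness, so blue pulses must continue through mitosis.

The heat shock used to induce the pair might itself disturb mitotic timing. However, the cells have at least six hours to recover, and both groups receive the same heat and copper treatments, so neither should create a difference between them. Endogenous Mps1 has no GFP tag and should remain largely available, so trapping mainly removes the excess checkpoint signal.

We therefore expect illuminated cells carrying the pair to reach anaphase sooner after nuclear envelope breakdown than unilluminated cells, with timing moving back toward normal. Most of the time saved should come from metaphase, and the extent of the rescue will depend on how completely GFP-Mps1 is captured. Illuminated cells lacking the pair should remain delayed, like the unilluminated cells, showing that blue light alone does not explain the shortening.

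If that pattern holds across the three transfections, we will read it as light-induced clustering inactivating GFP-Mps1 and relieving the metaphase delay it causes.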